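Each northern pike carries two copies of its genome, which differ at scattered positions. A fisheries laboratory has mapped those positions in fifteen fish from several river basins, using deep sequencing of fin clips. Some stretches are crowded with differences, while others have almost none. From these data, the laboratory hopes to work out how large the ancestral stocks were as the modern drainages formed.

Differences accumulate with time since two copies coalesced, and coalescence occurs at rate 1/(2N) per generation. For an interval containing C coalescences over a total exposure of T generations, summed across segments, N is therefore approximately T/(2C), with relative error around 1/√C.

In recent intervals, C is small. Splitting shrinks it further, and a shortfall can send estimated N soaring. Merging raises C but assumes constant size, which can distort the fit when size changed. Either choice could thus produce a false peak, and the balance depends on the individual's ancestry. This mechanism is plausible but unproven.

It follows that always splitting is unsafe, and that two split fits cannot vouch for each other. Fit each pike in PSMC with `-p` values `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, varying nothing else. For each fit, compute over recent intervals:

S = largest value of N(i) / max[N(i−1), N(i+1)].

Broad rises score near one, whereas isolated spikes score high. Select the lowest S separately for every fish, retaining the unsplit fit if none spikes. If all spike in the same period, it stays unresolved.

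Low S does not guarantee truth. Compare with SMC++, and exclude roughly the newest thousand generations.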